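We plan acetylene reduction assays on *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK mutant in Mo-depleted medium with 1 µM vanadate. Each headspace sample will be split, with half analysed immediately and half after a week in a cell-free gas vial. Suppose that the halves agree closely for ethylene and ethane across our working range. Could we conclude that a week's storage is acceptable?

A knockout measured only by its end products calls for care, since an unnoticed mechanism can keep the reading normal. A lamin that assembles poorly, for instance, can still ring the nucleus thanks to its membrane anchor. Your mutant may well give parental ethylene and about 0.6% ethane, because it accumulates NifDK, plausibly supplied with vanadium cofactor.

That misleads when the gases are used to decide which protein is active. You are comparing each gas sample with itself, after it has left the cells. Ethylene and ethane leak or persist in the same way whichever enzyme formed them.

So yes, close agreement would support a week's storage in those vials over that range. Analyse the paired readings from both strains as planned.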